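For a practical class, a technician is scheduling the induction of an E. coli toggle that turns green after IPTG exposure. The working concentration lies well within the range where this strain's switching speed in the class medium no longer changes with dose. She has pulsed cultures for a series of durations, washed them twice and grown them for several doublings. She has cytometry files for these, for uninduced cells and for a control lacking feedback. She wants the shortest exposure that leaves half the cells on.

Most people would plot the fraction on against duration and take the first point reaching one half. We can derive whether that is enough.

A cell remembers a pulse if it passes its tipping point. Write the exposure it needs at concentration c as T(c). The fraction on after a pulse of length t is then F(c, t), the share of cells with T(c) no greater than t. The desired minimum is the smallest t for which F reaches 0.5.

When a dose is merely known to work under continuous induction, raising it may still shorten T severalfold, and concentration must be varied with duration. Here, switching speed has already levelled off with dose. Raising c leaves T unchanged, so the existing time series answers the question.

She should set the threshold from uninduced cells, confirm that the control lacking feedback is off, and choose the shortest duration reaching one half. She can put that in the schedule, noting the concentration, fraction and time since washout.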